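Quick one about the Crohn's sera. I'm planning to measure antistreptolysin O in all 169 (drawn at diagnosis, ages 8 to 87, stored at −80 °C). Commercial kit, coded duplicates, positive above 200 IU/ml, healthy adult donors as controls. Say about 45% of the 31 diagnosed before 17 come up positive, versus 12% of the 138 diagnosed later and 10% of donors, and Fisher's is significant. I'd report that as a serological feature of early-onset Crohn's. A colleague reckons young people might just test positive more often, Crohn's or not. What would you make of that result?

The 200 IU/ml threshold is a conventional upper limit of normal for adults. Using it across a cohort assumes that everyone has an adult's background exposure to group A streptococci. Antistreptolysin O reflects infection over the preceding months, and streptococcal throat infections are concentrated in school-age children. Titres therefore peak at roughly 6 to 15 years and decline through adulthood, and upper limits for healthy schoolchildren are often around 250 to 400 IU/ml, depending on the population.

These sera were drawn at diagnosis, so age at onset and age at sampling are the same variable. The early-onset group consists of children aged 8 to 16, almost exactly the peak years, while both comparison groups are essentially adults. Coded duplicates and a significant Fisher's test support a real difference in titres but cannot identify its cause.

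The question is whether age could produce a gap this large. The 45% represents 14 of 31 patients, with a confidence interval of roughly 27 to 64%. As a rough estimate, 20 to 50% of healthy schoolchildren can exceed 200 IU/ml, varying with place and season. Age alone could therefore account for the whole excess. Meanwhile, the one approximately age-comparable contrast, 12% in later-onset patients against 10% in donors, shows no sign of a Crohn's effect.

The colleague is very probably right: the result most likely reflects normal childhood streptococcal exposure and should not be reported as a feature of early-onset Crohn's. Testing that claim requires sera from children without inflammatory bowel disease, matched for age, region and, ideally, season and period of collection. These should be run with the same kit and compared as continuous log titres adjusted for age. Paediatric reference limits would give a useful first check, but only an excess over matched children would support a disease association.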